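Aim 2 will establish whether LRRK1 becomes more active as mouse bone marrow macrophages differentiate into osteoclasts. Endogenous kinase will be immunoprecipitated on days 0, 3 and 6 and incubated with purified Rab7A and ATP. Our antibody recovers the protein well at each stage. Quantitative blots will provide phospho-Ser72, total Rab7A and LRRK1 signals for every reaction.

Conventional extraction in 1% Triton X-100 risks understating LRRK1 activity even when recovery is normal. We will therefore use 0.3% CHAPS, which, like 1% digitonin, retains activity closer to recombinant levels, followed by Triton-free washes. The endpoint will be (phospho-Rab7A / total Rab7A) / LRRK1 signal. Because support is sparse and concerns overexpressed kinase, a pilot will compare matched Triton and CHAPS preparations against recombinant enzyme. Cellular phospho-Rab7A will be measured in separate Triton lysates, since the milder detergents extract roughly half as much Rab7A. Raw signals will be compared only within a detergent.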